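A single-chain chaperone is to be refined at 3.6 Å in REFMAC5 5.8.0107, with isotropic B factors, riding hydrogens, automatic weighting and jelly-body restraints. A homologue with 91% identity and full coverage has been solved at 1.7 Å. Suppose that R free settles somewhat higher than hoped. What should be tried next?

One ingredient of this job is normally excused from scrutiny because it adds no adjustable quantities. Yet a fit responds to all the terms in its target, whether or not they bring parameters, and only trial reveals whether the response is favourable.

For riding hydrogens in this program at worse than 3 Å, it is usually unfavourable, by about half a point of R free. The reason is undetermined. A crystallographer who overlooks this may attribute the whole plateau to weak data and stop early.

The next attempt should use MAKE HYDROGEN NO. Resist substituting a small fixed X-ray weight, which usually loses to the automatic one. Bring in the homologue through ProSMART for 40 cycles, with jelly-body restraints off. Then take the output through 20 cycles of jelly-body refinement at sigma 0.01, with the external restraints off.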